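"No better than bare steel, so the coating does nothing." That reading of an antiviral test can be quite wrong. During long wet contact, steel itself sharply reduces the recovery of some viruses. Set both surfaces beside inert plastic, and both may prove active. A difference tells you only how far one condition exceeds another, and the other may be doing plenty.

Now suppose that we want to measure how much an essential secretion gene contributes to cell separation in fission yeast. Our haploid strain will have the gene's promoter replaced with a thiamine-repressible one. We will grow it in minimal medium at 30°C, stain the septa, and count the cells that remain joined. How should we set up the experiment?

You may want to take the culture without thiamine as normal. But we made that reference by intervening in the very thing we are studying, and whatever harm that did will drop out of the comparison. The swapped promoter is our steel, and thiamine is the coating laid over it. If separation is already slow, we will credit the gene with too little. In this strain that is only a suspicion, so we must test it.

Promoter replacement can leave a gene partly disabled before repression, and normal RNA and growth cannot exclude that. Count joined cells in the wild-type parent, which is our plastic. Because engineering can also introduce unrelated mutations, we need something the surface tester doesn't: the conditional strain with the gene restored under its own promoter and terminator. Run all three with and without thiamine, at a dose that largely spares growth. Check whether the restored copy corrects any untreated defect, and measure the total effect against the parent.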